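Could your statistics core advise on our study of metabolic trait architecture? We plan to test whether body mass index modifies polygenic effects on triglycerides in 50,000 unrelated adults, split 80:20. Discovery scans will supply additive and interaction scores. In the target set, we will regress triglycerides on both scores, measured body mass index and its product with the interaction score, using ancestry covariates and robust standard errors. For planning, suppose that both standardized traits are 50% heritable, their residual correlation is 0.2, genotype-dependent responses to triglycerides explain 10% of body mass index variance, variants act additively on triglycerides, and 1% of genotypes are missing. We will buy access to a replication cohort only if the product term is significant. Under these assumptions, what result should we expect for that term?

Because variants act additively on triglycerides, the natural expectation is a null product term, significant 5% of the time. Your independent target set prevents overfitting, unrelated participants and ancestry covariates limit confounding, and 1% missingness should mainly cost a little precision.

The difficulty is that body mass index (BMI) is itself a genotype-dependent response to your outcome. In people whose BMI responds strongly to triglycerides, BMI carries more information about triglycerides. Your regression can read that as effect modification.

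To see this, write BMI as (r + s) times triglycerides plus independent noise, where r is the average slope and s is the genetic deviation, with variance 0.1. The reverse slope, triglycerides on BMI, is approximately (r + s)/(0.9 + 2rs + s²). Taking r as roughly 0.2, this is −0.1/0.87 = −0.11 at s = −0.3 and 0.5/1.11 = 0.45 at s = 0.3. That gradient, 0.56/0.6 ≈ 0.9, implies an apparent interaction explaining about 0.9² × 0.1 ≈ 8% of triglyceride variance.

Would your score detect it? Assuming 60,000 independent markers, 40,000 discovery participants give a signal of 40,000 × 0.08 = 3,200, so the score captures about 3,200/(3,200 + 60,000) ≈ 5% of it. The expected target z statistic is then roughly √(10,000 × 0.08 × 0.05) ≈ 6.

Robust standard errors cannot remove this, because the pattern lies in the conditional mean. Splitting cannot either, because both subsets share the mechanism, as would a replication cohort.

You should therefore expect a positive, significant product term even though BMI does not causally modify any genetic effect on triglycerides. I am confident of the direction and fairly confident of significance, which depends on genetic architecture. Before buying access, simulate your stated model through the whole pipeline, and use that distribution as the benchmark for your observed coefficient.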